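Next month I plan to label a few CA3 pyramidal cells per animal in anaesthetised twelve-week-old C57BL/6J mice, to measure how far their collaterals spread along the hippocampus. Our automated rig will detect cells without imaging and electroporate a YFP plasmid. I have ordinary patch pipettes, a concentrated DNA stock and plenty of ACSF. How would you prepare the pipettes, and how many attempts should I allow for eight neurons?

Fill the pipettes with complete potassium gluconate internal solution, which gives labelled neurons in mouse CA3 as well as cortex. ACSF looks appropriate for a tip that stays outside the cell, but in blind electroporation of mouse cortex it detects neurons and fails to label them, as does saline. Good hippocampal spikes would be no reason to trust it.

Your solution should contain 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Bring the YFP plasmid to 0.1–0.2 µg/µl in it, add 250 µg/ml Alexa-594, and use a 0.2 µm filter before loading.

Once a neuron is confirmed, begin with negative pulses lasting 0.5–2 ms, at 50 Hz for 0.3–2 s, and adjust the voltage for about 1–1.5 µA. Separate sites by about 200 µm and allow 4–7 days before perfusion.

Before any tuning, expect roughly one labelled cell per six penetrations. For eight neurons, schedule about fifty penetrations across your mice, all with internal solution.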